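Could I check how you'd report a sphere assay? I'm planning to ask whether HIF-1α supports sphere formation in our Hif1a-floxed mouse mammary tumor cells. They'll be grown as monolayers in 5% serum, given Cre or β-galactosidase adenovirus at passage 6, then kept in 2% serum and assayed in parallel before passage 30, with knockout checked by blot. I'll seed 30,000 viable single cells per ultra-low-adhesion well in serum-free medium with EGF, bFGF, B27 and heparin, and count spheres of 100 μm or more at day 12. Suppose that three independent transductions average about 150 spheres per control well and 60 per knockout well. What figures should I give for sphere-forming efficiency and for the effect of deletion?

Sphere-forming efficiency is the number of qualifying spheres divided by viable cells seeded, here 150/30,000 and 60/30,000. Two issues could affect its interpretation.

Prolonged growth in serum can select cells and change their dependence on HIF-1α. However, both arms share a starting population, adenoviral exposure and culture history. Chance drift would have to produce a 2.5-fold gap in the same direction across independent transductions, which is unlikely. Culture history limits extrapolation to fresh tumor cells without undermining the comparison in this line.

Aggregation is also likely at 30,000 cells per well, so each sphere cannot be assumed to have one founder. Equal seeding, twelve days of growth and a size threshold still give a fair measure of sphere formation, although adhesion, survival and proliferation may all contribute. This would change the answer only if the figures were presented as stem-cell frequencies, which would require single-cell or limiting-dilution assays.

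The figures to report are 0.50% for control and 0.20% for knockout, or 5 and 2 spheres per 1,000 cells. Deletion lowers efficiency by 60%, to 0.40 of control, an absolute difference of 0.30 percentage points. Give the variation across the three transductions, along with seeding density, passage, the 100 μm threshold and the day 12 endpoint.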